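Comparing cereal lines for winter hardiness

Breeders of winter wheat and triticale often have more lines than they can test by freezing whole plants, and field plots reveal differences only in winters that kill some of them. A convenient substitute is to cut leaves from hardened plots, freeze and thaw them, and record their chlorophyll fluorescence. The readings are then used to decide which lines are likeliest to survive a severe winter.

Collect undamaged leaves in late winter, after weeks of natural frost and before growth resumes. Freshly hardened leaves look ideal but predict survival poorly, possibly because their membranes reflect plant hardiness only after repeated freezing.

Bag about ten leaves per line with ice. Cool them in darkness from 0 to −18 °C at 1.5 °C per hour, hold for four hours, and rewarm equally slowly to 2 °C. After 30 dark minutes at room temperature, record Fo, F300 (300 µs), FJ (2 ms) and Fm.

Calculate φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). Hardier lines have greater trapping (φPo × Fo), electron transport (trapping × (1 − VJ)) and reaction-center densities (φPo × VJ/Mo, multiplied by Fo or Fm).

Across line means, all four should correlate negatively with dissipation (Fo minus trapping). If the signs are positive or mixed, sample again later. This check was devised retrospectively and the timing rests on one cold site, so verify important selections by whole-plant regrowth.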